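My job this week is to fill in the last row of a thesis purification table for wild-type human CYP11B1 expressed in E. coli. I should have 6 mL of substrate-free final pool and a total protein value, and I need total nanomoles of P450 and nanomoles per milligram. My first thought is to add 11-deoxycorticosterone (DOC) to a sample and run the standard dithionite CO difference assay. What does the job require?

Both entries rest on one concentration, and my first thought is a poor way to get it. With DOC saturating CYP11B1, dithionite reduces only some of the enzyme. The CO reading can come out low, and the best explanation is probably that molecules still in the ferric state cannot take up CO, though some complex may also decay. I could end up making a good preparation look scanty and impure. The shortfall has no set size, so I cannot multiply it away.

The change that matters is to use Cymal-5 in place of the steroid. That gives more CO complex and takes the wild type to full conversion.

I will dilute a sample to about 1 µM at room temperature in 50 mM potassium phosphate at pH 7.4, with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. After blanking a 1 cm cuvette with buffer, I will add Cymal-5 to 5 mM and scan, add dithionite and scan, then bubble with CO in the hood and scan again.

I need to look at those absolute traces before subtracting anything. Cymal-5 makes the ferric heme high spin, so a substrate-like first trace is expected. The last should peak near 448 nm. A surviving peak near 392 nm would mean unreduced enzyme, and one near 420 nm would point to inactive P420.

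Next I will subtract the reduced trace from the CO trace and calculate (ΔA450 − ΔA490) / 0.091 to get µM.

For a cross-check without dithionite, I will add 400 µM DOC to another sample, confirm the peak near 392 nm and calculate A393 / 0.096.

Either concentration, multiplied by its dilution factor and by 6 mL, gives total nanomoles, and dividing by total milligrams gives specific content. I will enter the CO result if conversion is complete, P420 is absent and the two values match. Failing that, I will enter the A393 estimate and footnote the CO figure as a minimum.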